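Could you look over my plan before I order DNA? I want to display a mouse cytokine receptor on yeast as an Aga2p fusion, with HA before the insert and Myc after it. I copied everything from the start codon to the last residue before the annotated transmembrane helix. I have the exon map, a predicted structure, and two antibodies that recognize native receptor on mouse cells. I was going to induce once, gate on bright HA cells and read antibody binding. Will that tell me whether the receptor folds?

It may not, because this insert could leave you with hardly any bright HA cells. You have kept the native signal peptide, and the annotated region may end in hydrophobic residues beyond the fold. Either can strongly lower both tags and nearly abolish conformational binding. The likely cause is aggregation and retention of the whole fusion, HA included. Settle the boundaries first.

1. Drop the native signal peptide, since the vector supplies one. Inspect both ends for hydrophobic residues outside the predicted fold. Even a dozen can matter. Try exon junctions as cut points, keeping structural cysteines and required epitopes.

2. Order versions with and without each suspect segment, and induce them on three independent occasions.

3. Stain HA for total display, Myc for full-length display, and both antibodies for folding. Set voltages with a separate protein that displays well. Plan for weak tags and near-background binding in untrimmed versions.

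4. Divide each geometric mean fluorescence by the trimmed construct's. If both tags fall, display is poorer. If binding falls further, folding is probably poorer too. Loss of Myc alone suggests truncation.

5. Heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them and stain. Binding should drop if the antibodies report folding.

6. Continue with the construct that gives the best conformational binding and display.

If the trimmed receptor displays well but still binds poorly, its fold may also be unstable. Mutagenize that version at about three nucleotide changes per gene and sort for binding relative to display. Check hits with an antibody not used in sorting, a heat denaturation curve, and size-exclusion chromatography of soluble protein.

The boundary evidence comes from one protein and the mechanism is untested, so let your own comparison decide. Do not cut a segment that belongs to the fold.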